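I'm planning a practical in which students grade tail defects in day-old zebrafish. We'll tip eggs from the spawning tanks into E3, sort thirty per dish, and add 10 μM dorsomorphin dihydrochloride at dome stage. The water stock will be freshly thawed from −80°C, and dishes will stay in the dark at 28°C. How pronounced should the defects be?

People usually fret about degraded drug, but a fresh aliquot kept dark gives little reason to.

I'm more interested in the shell between your solution and its target. When an agent penetrates badly, the response reflects the obstacle more than the biology. The DNA-cutting enzyme MboI, for example, digests thin fixed sections well and thick ones poorly, possibly because it cannot diffuse far enough.

Your embryos will still be in their chorions, so expect mild defects or none. Students could leave believing that tails scarcely need BMP.

Take the chorions off first. One laboratory finds this salt much less effective with them on, probably because less gets in. At 3 hours, give all embryos, including controls, 0.5 mg/mL pronase until chorions begin collapsing. Wash three times and dose at dome in dishes thinly coated with agarose, preparing spares for breakages. That should give moderate dorsalization, with tail defects to grade.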